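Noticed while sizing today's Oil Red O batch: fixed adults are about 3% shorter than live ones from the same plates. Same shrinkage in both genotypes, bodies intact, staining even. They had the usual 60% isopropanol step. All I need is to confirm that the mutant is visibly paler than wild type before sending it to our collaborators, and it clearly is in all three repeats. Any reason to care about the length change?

No, there is no reason to care for this purpose. Slight shrinkage is expected when 60% isopropanol dehydrates the worms, and 3% in both genotypes cannot explain one being visibly paler. With intact bodies, even staining and the same result in three repeats, you have what you need, so go ahead and send it.

It would only matter if someone wanted absolute body sizes, in which case use the live measurements and avoid pooling them with fixed ones.

For your collaborators, include a representative pair of images taken with the same illumination, exposure and white balance, along with the animals' age and your staining protocol, so they know what difference to expect.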